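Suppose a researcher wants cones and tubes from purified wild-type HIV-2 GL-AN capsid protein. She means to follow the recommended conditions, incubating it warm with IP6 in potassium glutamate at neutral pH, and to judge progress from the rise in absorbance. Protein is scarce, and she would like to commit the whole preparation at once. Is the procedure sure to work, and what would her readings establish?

It is the right starting point, but results differ between labs, so she should test a portion first. The design of that test follows from how the signal arises.

The protein absorbs almost no light at 350 nm. Its apparent absorbance, A = log₁₀(I₀/I), rises when large objects scatter light and reduce the transmitted intensity I relative to the blank's I₀. Cones, tubes, spheres and aggregates all do this. A rise therefore shows that something large has formed, and electron microscopy is needed to identify it.

A flat trace is also ambiguous, because assembly requires both competent protein and suitable conditions. With IP6, GL-AN protein starts assembling within minutes in about 1 M glutamate, while matched NaCl supports little or no assembly. A single reaction thus cannot separate bad protein from an unsuitable solution.

Shape adds a third variable. In glutamate with IP6, spheres predominate below pH 7, and cones and tubes at pH 7–8. Even a strong signal from ordered particles could come from the wrong product.

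These points lead to four steps.

1. Reproduce the full reference condition on a small scale: 200 µM protein in 1 M potassium glutamate, 50 mM potassium HEPES at pH 7.0 and 1 mM IP6, for one hour at 37 °C.
2. Isolate the anion by substituting 1 M sodium glutamate in one aliquot and 1 M NaCl in another. Test concentration with a third in 3 M NaCl.
3. Probe shape with a glutamate aliquot at pH 6.0, looking for more spheres.
4. Record every absorbance trace and image every product.

Ordered particles found only in glutamate justify that salt. Their presence in 3 M NaCl as well shows that more chloride can serve. Equivalent rates and shapes at 1 M mean that glutamate is not required. No particles anywhere implicates either the preparation or the recipe's transfer to her lab.

She should commit the remaining protein to the reference condition once its pilot grid shows cones and tubes.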